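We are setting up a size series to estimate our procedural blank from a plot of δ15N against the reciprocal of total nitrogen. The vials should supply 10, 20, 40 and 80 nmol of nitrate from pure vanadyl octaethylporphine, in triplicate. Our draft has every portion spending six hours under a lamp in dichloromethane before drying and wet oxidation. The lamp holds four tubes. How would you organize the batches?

The customary plan irradiates everything on the assumption that a water-insoluble film resists aqueous oxidant, but that assumption fails for this compound. Sufficiently alkaline persulfate converts nearly all its nitrogen unaided. Irradiation also adds solvent nitrogen to the blank you are estimating.

Run one batch without the lamp. Dissolve 1.35 g of recrystallized potassium persulfate and 2.0 g of NaOH per 100 mL, giving 0.05 M and 0.5 M. Take most care over the base. Persulfate decomposition alone consumes about 0.1 M hydroxide, which probably explains why weaker recipes perform badly, though the mechanism is unproven.

Dry 2.5, 5, 10 and 20 nmol of pigment in combusted vials, using equal solvent volumes so the blank stays constant. Add 1 mL of reagent, seal, and autoclave for 55 minutes at 120°C alongside solvent blanks.

Support for skipping irradiation is narrow, so verify that net nitrate is about four times the pigment at every level, and check δ15N against a few irradiated splits. Natural samples should keep the lamp step until tested, and they need their own irradiated blanks.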